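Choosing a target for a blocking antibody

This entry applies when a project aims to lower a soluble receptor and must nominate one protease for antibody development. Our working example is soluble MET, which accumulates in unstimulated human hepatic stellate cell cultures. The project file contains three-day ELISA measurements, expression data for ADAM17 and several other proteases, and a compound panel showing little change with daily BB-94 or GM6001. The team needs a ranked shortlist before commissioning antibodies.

Resolve ADAM17 by stable knockdown before ranking anything. High doses of these compounds, even renewed daily, can miss ADAM17-dependent shedding that proceeds over days. Ranking from the panel could discard the right target. This behavior is known from only one substrate and cell type, so the following steps test whether it applies here.

1. Transduce with at least two independent lentiviral ADAM17 shRNAs. Stable expression outlasts the assay, and agreement guards against off-target effects. Include untransduced, empty-vector and non-targeting controls.
2. Begin with one infectious unit per cell and magnet-assisted transduction. Allow 48 hours each for expression, puromycin selection and recovery. Try about 1.2 µg/ml puromycin, adjusted by kill curve because sensitivity varies.
3. Blot for ADAM17 when collection starts and ends, since a negative result requires sustained depletion. Take care with neighboring nonspecific bands.
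4. Condition fresh medium for 72 hours, measure MET by ELISA and normalize to cell number. Cellular MET is no substitute, as it may stay level when shedding falls.
5. Calculate 1 − (knockdown ÷ non-targeting control), with a confidence interval. Use at least three biological replicates and two isolates so that one culture cannot determine the investment.
6. Overexpress TIMP-1, TIMP-2 and TIMP-3 individually against empty adenovirus. Inhibition by only TIMP-3 favors ADAM17, but remains supporting evidence because TIMP-3 inhibits other enzymes.
7. Titrate the adenovirus and assay caspase-3. TIMP-3 can cause apoptosis within two to three days, and ADAM17 depletion may lower the tolerated dose.
8. Shortlist ADAM17 if both shRNAs reduce release, regardless of the panel. Demote it only if strong depletion has no effect and the interval excludes a useful reduction, particularly if active TIMP-3 also fails. Repeat poorly depleted or conflicting experiments before ordering.

State in the nomination that dependence does not prove direct cleavage, and that any antibody will need its own test on MET release.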